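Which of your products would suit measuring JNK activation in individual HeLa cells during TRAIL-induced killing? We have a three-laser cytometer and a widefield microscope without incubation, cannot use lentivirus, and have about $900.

I'm not tied to a supplier and have no products of my own, but I'd buy an antibody against phospho-c-Jun and pair it with one against cleaved PARP for immunofluorescence. That gives you JNK output and apoptosis in the same fixed cell on your widefield, without virus or incubation.

Cell Signaling Technology's rabbit monoclonal against phospho-c-Jun Ser73 is a good choice, and BD sells mouse anti-cleaved PARP (Asp214) as fluorescent conjugates. Allow roughly $400 and $250 respectively, plus $150 for an anti-rabbit secondary, and check current quotes. Assuming you already have TRAIL, the remainder should cover anisomycin as a positive control. Borrowing the secondary would leave room for JNK-IN-8 to confirm that the signal depends on JNK.

Start with 100 ng/ml TRAIL for 0, 1, 2, 4 and 6 hours. Include anisomycin at 1 µg/ml for 30 minutes, and pretreat a TRAIL well with 1 to 3 µM JNK-IN-8 for three hours. Fix in 4% formaldehyde for 15 minutes, permeabilise in cold methanol, and stain at the datasheet dilutions with DAPI. CellProfiler is free and will measure both signals in each nucleus. Dying HeLa cells detach easily, so add concentrated fixative straight to the medium and wash gently.

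If you still lose many cells, switch to the cytometer, pooling floating and attached cells before fixing. It's also better for counting thousands of cells across several doses, so choose antibodies validated for both applications.

Fixed samples can't tell you whether an individual cell's early JNK activity predicts its death. For that, the JNK-KTR reporter from Addgene costs around $100 and can be transiently transfected, but you'd need to borrow a microscope with a heated chamber.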